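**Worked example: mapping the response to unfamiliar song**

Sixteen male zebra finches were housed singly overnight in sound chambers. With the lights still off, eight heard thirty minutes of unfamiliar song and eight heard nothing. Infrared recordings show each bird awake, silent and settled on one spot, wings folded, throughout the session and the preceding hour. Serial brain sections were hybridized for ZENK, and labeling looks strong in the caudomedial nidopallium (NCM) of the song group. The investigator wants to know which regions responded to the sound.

A direct comparison of song with silence is appropriate here.

That comparison misleads when playback sets birds hopping, as it can even in darkness. Movement induces ZENK in the anterior striatum, in somatosensory areas and around the song nuclei, so these regions can pass for auditory areas. Restless controls can also shrink real differences by making noise. In such cases, measured stillness must decide which birds enter the comparison. These recordings, however, show that all sixteen birds were awake, silent and still, both before and during the session. Keep them all and proceed as usual.

1. Code the slides so that the person measuring them does not know the treatment.

2. Outline regions from anatomical landmarks at matched section levels. Include NCM, caudal mesopallium, fields L1 and L3, the HVC shelf and the RA cup. Keep the shelf and cup separate from the song nuclei they border.

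3. Measure labeling with identical imaging settings, and subtract background in the same way for every section.

4. Average the sections to obtain one value per region per bird. The bird is the experimental unit, so each group has eight observations.

5. For each region, subtract the silent group's mean from the song group's mean and calculate a confidence interval. Test the difference with Welch's t test, using log values if the spread grows with the mean. Adjust for the number of regions tested.

6. Call a region hearing-responsive when listeners reliably exceed controls, and describe the birds' recorded behavior in the report.

There is no need to recruit replacement birds or add a movement term to the model, since there is no movement for it to account for. If the NCM difference holds up, it can be read as a response to hearing the playback. A region with no clear difference may still have a response too weak for this sample to detect.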